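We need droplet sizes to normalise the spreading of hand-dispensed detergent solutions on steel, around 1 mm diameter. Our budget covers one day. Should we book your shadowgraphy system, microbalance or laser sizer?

Book the microbalance. Pipetted surfactant drops can trap air, which inflates their imaged diameter and understates normalised spreading. Yours may not, but mass gives the liquid volume either way. A laser sizer is better suited to sprays.

1. Dispense 15 to 20 drops per solution with your own dispenser and cleaned steel, working from dilute to concentrated.
2. Drops vary, and detergent changes their size, so weigh the coupon before and immediately after each. Keep it covered, because a 1 mm drop weighs only about 0.5 mg and evaporates quickly.
3. Photograph the spread at a fixed time, noting any bubbles.
4. Normalise by the diameter (6V/π)^(1/3), where V is mass divided by density, and compare similar volumes.

Shadowgraphy works if your drops detach cleanly and are bubble-free, so check close-up photographs first. Calibrate in the plane of the drop, aiming for at least 100 pixels across it, and measure each just before contact.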